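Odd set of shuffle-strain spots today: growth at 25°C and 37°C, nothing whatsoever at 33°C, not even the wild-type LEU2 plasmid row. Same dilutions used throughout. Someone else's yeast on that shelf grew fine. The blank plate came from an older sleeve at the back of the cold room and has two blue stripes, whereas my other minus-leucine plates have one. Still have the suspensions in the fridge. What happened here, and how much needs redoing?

The blank plate was almost certainly a different medium, given the two stripes and the dead wild-type control. Only the 33°C result is lost.

1. Ask what two blue stripes means, and set that sleeve aside.
2. Vortex the suspensions and respot on a one-stripe minus-leucine plate at 33°C. They should be fine after a few days in the fridge, but regrow them for a figure or if the mutants lose viability easily.
3. Add 25°C and 37°C plates from the same batch if you can, which gives you a matched set and checks survival in storage.

If nobody knows the code, streak the wild-type control on both plate types at 25°C. Failure on just the old one confirms the medium was at fault.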